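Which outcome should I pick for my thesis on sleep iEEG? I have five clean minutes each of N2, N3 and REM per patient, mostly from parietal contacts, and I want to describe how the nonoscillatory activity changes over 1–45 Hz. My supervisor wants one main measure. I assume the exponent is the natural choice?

Choose knee frequency. Fit peaks plus log10 P(f) = b − log10(k + f^χ), compute k^(1/χ), and compare each patient's values between stages. Expect a marked drop in N3, with very little movement in χ.

You may have seen N3 called steepest for broadband lines, or REM for 30–45 Hz lines. Those slopes mix steepness with the position of the bend, and neither ordering carries over to χ.

This picture is still tentative, so plot your spectra and check exponent similarity against a margin chosen beforehand.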